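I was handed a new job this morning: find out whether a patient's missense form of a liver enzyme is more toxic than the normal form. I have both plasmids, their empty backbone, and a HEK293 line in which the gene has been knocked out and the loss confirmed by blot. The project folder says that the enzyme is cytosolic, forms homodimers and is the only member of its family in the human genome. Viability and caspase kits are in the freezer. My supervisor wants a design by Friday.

My first question is whether these cells are as empty as they look. A line without the protein can still express a paralog that does the same work. In that setting, added wild type may become toxic and hide the variant's extra harm, and I would run every construct with and without paralog knockdown.

This enzyme has no other family member in the genome, though. There is no paralog to supply its activity or to knock down, and the gene itself is gone. The ordinary comparison at matched expression is the right design.

1. I will plate the knockout cells evenly for three conditions: backbone, normal enzyme and variant. A few untreated wells will show how much the transfection itself hurts.
2. I will run a short plasmid titration to find amounts that give similar protein levels, keeping total DNA and reagent constant.
3. I will transfect all three conditions together, change the medium the next morning and allow a day of recovery.
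4. I will measure viability and caspase activation, and blot parallel wells at the same time. Matching expression matters most here, because a more abundant protein could look more toxic for that reason alone.
5. I will divide each reading by the backbone reading from the same run. Then I will compare variant with normal enzyme across independent transfections, counting each run as one replicate.

If the variant lowers survival and raises caspase activity beyond both controls, that supports a toxic gain of function. If it resembles backbone, I have no evidence of toxicity in this assay, although the enzyme could still be inactive. If both proteins kill, I will try lower expression before interpreting the comparison.

For a positive finding, I will ask for patient cells and corrected controls, and see whether reducing the variant rescues them. Friday's design will have three arms and no siRNA.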